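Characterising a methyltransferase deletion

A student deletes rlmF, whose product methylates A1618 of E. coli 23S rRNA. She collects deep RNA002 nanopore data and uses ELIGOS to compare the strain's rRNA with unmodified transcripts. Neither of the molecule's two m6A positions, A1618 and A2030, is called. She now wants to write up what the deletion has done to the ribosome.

An absent call is evidence only if wild type gives a call at that same position. This workflow ordinarily misses A1618, along with m4Cm1402 and the three m5C sites, so her data cannot confirm the intended loss. The chemically identical m6A2030 is ordinarily detected, and its absence suggests an additional defect in methylation by RlmJ.

Because laboratories report mixed outcomes, she should first verify this contrast in the identically processed parent. She should then compare error rates around A2030, inspect rlmJ and its promoter, and assay both adenosines by SELECT.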